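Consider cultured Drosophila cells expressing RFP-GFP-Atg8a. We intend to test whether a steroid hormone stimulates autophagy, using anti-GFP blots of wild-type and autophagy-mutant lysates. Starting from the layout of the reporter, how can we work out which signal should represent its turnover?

Reading absent free GFP as absent autophagy could be wrong. Freeing GFP requires separation from both neighbours, whereas removing only Atg8a leaves RFP-GFP, roughly 54 kDa. In NH4Cl-treated Dictyostelium, that pair appears without detectable free GFP, and losing ATG12 or ATG16 reduces it.

Fly cells therefore have two candidates to test. Lyse expression-matched wild-type and mutant cells, with and without NH4Cl, in hot SDS. Blot for both fluorophores and a loading control. Quantify the fragment that NH4Cl reproducibly increases, more in wild type. Failing that, choose imaging.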